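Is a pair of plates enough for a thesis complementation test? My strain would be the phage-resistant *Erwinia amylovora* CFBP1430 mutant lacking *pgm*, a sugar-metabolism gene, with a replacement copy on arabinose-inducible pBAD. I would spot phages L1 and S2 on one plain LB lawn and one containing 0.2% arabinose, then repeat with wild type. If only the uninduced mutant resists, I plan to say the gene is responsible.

**Best answer:** Include the deletion mutant with empty pBAD, both with and without arabinose. In this mutant, 0.2% arabinose on LB restores L1 and S2 infection by itself, so you could get your expected pattern from a useless construct. Wild type is sensitive on either plate and would reveal nothing.

Use the same medium and arabinose stock throughout, and spot a dilution series of each phage. Count plaques on the two induced mutant lawns, and attribute to *pgm* only the increase in titer over empty vector. Rescue on plain LB counts too, if the empty vector gives none there. Should neither difference appear, the test is uninformative, and I would first try the native promoter or a non-sugar inducer.

**Follow-up:** What is the arabinose actually doing? Would the answer change your advice?

**Reply:** The mechanism is unknown, and the advice doesn't depend on it. Both induced lawns get the same sugar, so a difference between them reflects the gene. Build the empty-vector strain before you pour plates.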